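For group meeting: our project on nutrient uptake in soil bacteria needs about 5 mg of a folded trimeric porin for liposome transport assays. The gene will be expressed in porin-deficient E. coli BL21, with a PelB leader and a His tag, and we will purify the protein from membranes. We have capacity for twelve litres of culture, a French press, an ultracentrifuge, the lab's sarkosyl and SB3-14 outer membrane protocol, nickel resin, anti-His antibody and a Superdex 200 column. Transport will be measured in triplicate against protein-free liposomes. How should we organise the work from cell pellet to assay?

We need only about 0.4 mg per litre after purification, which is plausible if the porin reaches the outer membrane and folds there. The host removes the main competing channels, but does our extraction protocol suit a porin it has never been tried on? One hazard was found experimentally and would not be reached by reasoning. After sarkosyl treatment, a recombinant porin can remain insoluble in SB3-14 and other detergents, although it extracts in folded form from untreated membranes. The evidence is thin and many porins tolerate sarkosyl, but we could easily mistake this outcome for misfolding.

We will French-press one litre of cells, clear debris, pellet total membranes and split them. One half gets sarkosyl followed by SB3-14, and the other goes directly into 1% SB3-14. We will blot equivalent amounts of every supernatant and pellet, then process the remaining culture by the route that releases more porin.

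Nickel and Superdex 200 should remove the extra inner membrane proteins if we omit sarkosyl. After checking assembly with unheated and boiled samples, we will reconstitute the trimer and assay it in triplicate against identically treated protein-free liposomes.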